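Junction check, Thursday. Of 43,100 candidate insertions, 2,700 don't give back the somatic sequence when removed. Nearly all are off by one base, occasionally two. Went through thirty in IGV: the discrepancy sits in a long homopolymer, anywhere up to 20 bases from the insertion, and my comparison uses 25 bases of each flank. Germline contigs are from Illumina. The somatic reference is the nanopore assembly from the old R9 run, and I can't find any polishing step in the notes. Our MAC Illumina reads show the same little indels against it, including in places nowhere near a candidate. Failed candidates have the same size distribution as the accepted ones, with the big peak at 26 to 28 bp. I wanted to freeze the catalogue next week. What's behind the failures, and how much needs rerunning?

The failures are almost certainly homopolymer errors in your apparently unpolished R9 reference. Your MAC Illumina reads show the same indels away from candidates, and the matching size distribution suggests most of the 2,700 are real IESs. Freezing next week is realistic.

- Polish with the MAC Illumina reads, using BWA-MEM and Pilon restricted to SNPs and small indels. One or two rounds usually suffice, remapping between them. Review larger changes so that you don't introduce retained IESs.
- Lift over all 43,100 candidates, or remap their flanks, and repeat the junction check on everything, because coordinates will shift. Your thirty IGV examples make a quick first test.
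- Rerun germline contig alignment and insertion calling if you can, since errors at junctions may have hidden candidates. The germline assembly can stay, but redo retention scores and transfer gene annotations.

Keep the exact-match rule, because allowing any one-base difference would also admit misplaced boundaries. For leftovers, or if polishing stalls, test each reconstructed 50-base junction directly against the MAC reads in both orientations. Accept those with, say, five exact matches and clear majority support, and flag the rest as unresolved.

Freeze the polished FASTA and its checksum with the catalogue so nobody uses the new coordinates on the old assembly.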